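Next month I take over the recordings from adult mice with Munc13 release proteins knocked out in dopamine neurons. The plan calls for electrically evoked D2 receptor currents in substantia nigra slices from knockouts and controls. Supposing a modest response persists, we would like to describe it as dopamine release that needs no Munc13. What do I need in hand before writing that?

I need to know how much of it survives α2 adrenergic receptor activation. In these slices the agonist UK14,304 reversibly halves the knockout current, while controls lose about a sixth. Baseline peaks alone would never show me that.

For several cells of each genotype, I'll average three peaks at baseline, three after eight minutes of 1 µM UK14,304, and three after eight minutes of the antagonist idazoxan at 1 µM. Failure to recover means running a vehicle control. With recovery, I'll report the starting and drug-resistant amplitudes together.

My benchmate asks, "What's the drug actually shutting down? And would you do anything differently if you knew?"

My best guess is norepinephrine axons, which keep their Munc13-1 and could be fired by the electrode. But weak release from dopamine neurons might just be easier to inhibit. The answer would change my interpretation, though I'd need these recordings either way, because the plain ratio hides the unequal sensitivity. I'll run both drugs in both genotypes and describe the loss as α2-sensitive.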